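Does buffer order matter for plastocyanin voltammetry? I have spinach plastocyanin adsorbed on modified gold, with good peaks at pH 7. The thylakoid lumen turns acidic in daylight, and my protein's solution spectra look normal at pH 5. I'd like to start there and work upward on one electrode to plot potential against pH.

Starting at 5 could spoil every later point. Acid can irreversibly inactivate an adsorbed protein, probably by distorting it on the surface, even when it stays folded in solution and meets that pH naturally.

Get your essential data at 7 first. Approach 5 gradually, taking a fresh film from 7 to each lower value and back. Divide final by initial baseline-subtracted peak area, and compare with identical swaps at constant pH. If peaks collapse, don't fit the remnant, and never reuse an unrecovered film. Some proteins cope, but each protein and surface pairing needs testing.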